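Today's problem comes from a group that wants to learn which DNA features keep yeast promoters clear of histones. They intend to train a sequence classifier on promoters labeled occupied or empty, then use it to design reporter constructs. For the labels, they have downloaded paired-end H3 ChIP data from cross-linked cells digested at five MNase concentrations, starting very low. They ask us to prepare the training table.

Your classifier will learn whatever mistakes you put in those labels. If you label from ordinary coverage, something like half of yeast promoters could look empty while carrying a fragile nucleosome. Why? Even the lowest dose cuts that particle into short pieces. A nucleosome-sized window rejects them, and an all-size window drowns them in intact nucleosomes.

So first, recover the short reads your software may have dropped. Separate each digest into under 140 bp and 140–200 bp, and check that your histogram's mononucleosome peak sits just above the split.

Second, merge agreeing replicates, but keep doses apart. Give each size class at each dose its own counts-per-million denominator.

Third, and this matters most, find your candidates in the short fragments from the lowest dose. Map ordinary nucleosomes separately, pooling the longer class over all doses.

Fourth, drop candidates with fewer than five fragments. If one overlaps an ordinary nucleosome, keep it only when its normalized short signal is at least fourfold the longer signal at the lowest dose.

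Fifth, ask whether it fades. Regress log2 of short counts per million plus a pseudocount on log2 dose, using the median of sample medians as that pseudocount. Subtract the GC trend with LOESS, span 0.1, or your classifier may learn the enzyme's sequence bias.

Sixth, plot corrected slopes against rank and rescale both axes to unit range. Starting at the negative end, accept positions until the smoothed curve's slope first drops below one. A promoter with one within 200 bp upstream of its start site gets a third label, fragile.

Before training, confirm that this group has a low-dose short peak in its mononucleosomal trough, and that high-dose short reads mirror the regular array. Check depth too: fragments times 170 over mappable genome size should exceed 240 overall and 1.3 for low-dose short reads. Finally, rename “empty” as “no particle detected,” because missing calls do not establish absence.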